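An agent that can't get through a covering makes the contents look scarce or inert. That seems to connect today's reading.

Peptide released by leaky E. coli in reactors can almost vanish from an assay based on acid extraction, probably because membrane vesicles enclose it. Dissolving the sample in detergent reveals it on a gel.

Similarly, peroxide links exposed cysteines in proteins but leaves buried pairs mostly unjoined, probably because the fold excludes it. Success on accessible material promises little about sheltered material.

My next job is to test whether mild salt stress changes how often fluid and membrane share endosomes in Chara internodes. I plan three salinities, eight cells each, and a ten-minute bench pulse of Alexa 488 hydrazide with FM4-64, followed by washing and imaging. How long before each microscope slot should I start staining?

The timetable depends on two probes crossing a barrier, and a late probe reads as an absent one. The wall is my vesicle or fold, probably holding back one dye longer. Early endosomes would show one colour, and I could mistake altered delivery for salt-induced sorting.

Since my cells must live, harsher chemistry is out. I'll replace the warm pulse, which understates overlap, with loading while cold suspends uptake. That means ten minutes of chilling, 45 on ice with both dyes, ten of cold washing and 40 at room temperature. After checking that longer loading adds no overlap at any salinity, I'll start each cell 105 minutes before its slot.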